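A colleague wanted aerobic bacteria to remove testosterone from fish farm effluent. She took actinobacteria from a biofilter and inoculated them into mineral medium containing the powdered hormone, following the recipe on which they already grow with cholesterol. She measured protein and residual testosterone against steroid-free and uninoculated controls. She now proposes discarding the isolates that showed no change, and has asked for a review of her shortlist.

Discarding those isolates now could throw away real testosterone degraders. Although testosterone is more soluble than cholesterol, a strain that uses cholesterol unaided may still need a carrier for it. She should repeat each negative with no carrier, with 0.5–1.5% methyl-β-cyclodextrin and with 0.05–0.5% tyloxapol, at tolerated levels and with both controls matched to each condition. Both carriers need trying, because neither reliably substitutes for the other. Reproducible net growth with hormone removal in any condition puts an isolate on the shortlist. Otherwise, she should write "not detected" and name the conditions.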